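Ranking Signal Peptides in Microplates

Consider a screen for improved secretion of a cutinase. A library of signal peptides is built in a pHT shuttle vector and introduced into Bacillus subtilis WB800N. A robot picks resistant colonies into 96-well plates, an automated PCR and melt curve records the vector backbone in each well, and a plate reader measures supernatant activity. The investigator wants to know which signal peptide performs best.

Such a ranking assumes comparable gene dosage, which neither selection nor this PCR establishes. The ispA locus of WB800 and WB800N holds a pBR322-derived plasmid that the usual genotype omits. It includes bla, the ColE1 origin, a large part of tetA, and cat, with neo inserted into cat in WB800N. Primers for these regions give a product even from untransformed cells. Library vectors can also recombine there, leaving just the marker or a chromosomal cassette. A good signal peptide may then rank poorly because its clone lacks free plasmid.

The soundest design uses a host without these remnants. KO7 lacks seven proteases, and additionally deleting wprA matches the eight deletions of WB800N.

Where WB800N is unavoidable, every clone on which a conclusion rests needs a physical check. Restreak it, expose the cells to 1 mg/mL lysozyme at 37 °C for 30 minutes, and isolate plasmid. Electrophorese intact and digested samples next to the source construct and an untransformed host preparation. Compare activities only among clones with free plasmid and a complete fragment pattern that the host lacks. How much integration lowers yield has not been measured, so low activity alone cannot identify integrants.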